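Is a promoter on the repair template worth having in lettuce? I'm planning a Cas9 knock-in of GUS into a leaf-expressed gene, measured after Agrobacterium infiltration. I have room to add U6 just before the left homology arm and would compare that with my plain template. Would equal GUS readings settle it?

**Best answer:** No, you also need U6 at the right end. In infiltrated Nicotiana benthamiana leaves, that placement raises knock-in signal about fourfold, while left-end U6 gives no detectable gain. The contrast is established at one locus in that species, so for lettuce treat the right end as the leading candidate and keep both.

Build promoterless, forward left-U6 and reverse right-U6 donors in the same vector. Run each with and without nuclease, since unintegrated donor might contribute GUS. Advance the placement that most raises nuclease-dependent signal over the promoterless donor.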